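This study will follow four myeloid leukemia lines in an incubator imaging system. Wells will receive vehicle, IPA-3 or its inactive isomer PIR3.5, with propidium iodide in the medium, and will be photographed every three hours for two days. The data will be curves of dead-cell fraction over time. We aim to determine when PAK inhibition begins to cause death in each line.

PIR3.5 curves will not be subtracted as background, because in some lines the isomer far exceeds IPA-3 in toxicity. We will first compare both compounds with vehicle at 5, 10 and 20 μM in every line, over the full recording at fixed density. Substantial isomer killing will be reported as a failed control that leaves IPA-3's mechanism open, prompting an unrelated PAK inhibitor and genetic depletion. Because accumulation varies, unstained sister wells will undergo cytometry at one hour (excitation 405 nm, emission 450 nm), with exposure estimated as (treated − untreated mean fluorescence) / cell diameter³.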